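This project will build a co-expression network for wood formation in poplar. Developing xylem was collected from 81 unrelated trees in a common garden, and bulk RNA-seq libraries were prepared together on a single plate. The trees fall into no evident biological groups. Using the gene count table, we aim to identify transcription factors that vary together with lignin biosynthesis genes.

The usual first choice would be to scale the counts, inspect a PCA and correlate. That is insufficient because many genes do not track library size proportionally, even within a plate. One factor per tree can leave or add trends that leading components miss, generating false network edges and cancelling real ones.

We will therefore proceed as follows.

1. Take L as the logarithm of each tree's summed, filtered raw counts.
2. After normalization, correlate every gene with L by Spearman's method. For 81 trees, roughly 95% should lie between −0.22 and 0.22 (±2/√n) if there is no dependence. Examine positive and negative tails, and plot candidate genes against L.
3. Keep the scaled data if dependence is negligible. Otherwise, fit log expression = intercept + slope × L separately for each gene, and build the network from the residuals. Regression is the fallback because we lack homogeneous groups for RUV-III pseudo-replicates.
4. Check that known lignin genes remain co-expressed, since biology tied to L is also removed, and verify key edges by qPCR.

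Distortion may be modest on one plate, so we will compare both networks.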